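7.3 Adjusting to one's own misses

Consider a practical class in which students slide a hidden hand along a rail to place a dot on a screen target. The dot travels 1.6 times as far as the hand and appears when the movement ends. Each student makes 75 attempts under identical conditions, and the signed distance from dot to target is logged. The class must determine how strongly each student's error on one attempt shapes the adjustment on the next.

The usual approach fits e[t+1] − e[t] = b0 + b1·e[t] to all the errors and calls −b1 the adaptation rate. Its flaw is that students begin by learning the magnification. Their large, repeated overshoots control the slope and depress the rate, confusing acquisition with ongoing correction.

The fit belongs in each student's steady state. To locate it, compute a bisquare robust mean of the last ten errors and its 95% confidence interval width, 2·t(0.975, n−1)·SE, for n attempts. Repeat with eleven, twelve and so on, up to all 75. The narrowest interval marks the window to use, since stable attempts tend to shrink it and learning attempts enlarge it. Fit the regression robustly there, reporting −b1, its interval and the attempts used.

Evidence for this rule is largely simulated. Verify that the window is reasonably long, flat and near zero, and that a later start agrees. Because uncorrected independent noise gives about one, interpret the rate as an index against shuffled errors. The procedure is unsuitable for blocks with catch-trial perturbations.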